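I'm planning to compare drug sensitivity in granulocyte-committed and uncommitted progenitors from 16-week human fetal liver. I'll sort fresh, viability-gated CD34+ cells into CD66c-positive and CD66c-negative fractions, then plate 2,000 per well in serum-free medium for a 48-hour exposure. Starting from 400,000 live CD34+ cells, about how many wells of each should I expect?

Dead cells binding antibody would be most people's first concern, but your viability gate deals with them.

What catches my attention is that a single antigen defines both groups, at an age different from the one where it acquired its meaning. In unfamiliar conditions, extra cell types can join the positive group. After spinal injury, for example, the oligodendrocyte antibody CC1 can stain neurons as well as those insulating cells. For you, uncommitted cells could fill the "committed" wells, blurring the comparison and leaving the other arm short.

Marrow experience suggests a few percent positive, but fetal liver at this stage expresses CD66c broadly among CD34+ cells, as it does CD33. Of your theoretical 200 wells, positives could supply more than half. There is no dependable reference percentage, so pilot each donor with a fetal fluorescence-minus-one control, plotting CD66c against CD38, CD45RA, CD90 and CD49f. Budget from the smaller fraction, allowing for sort recovery, and label the groups by CD66c status until functional assays establish their commitment.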